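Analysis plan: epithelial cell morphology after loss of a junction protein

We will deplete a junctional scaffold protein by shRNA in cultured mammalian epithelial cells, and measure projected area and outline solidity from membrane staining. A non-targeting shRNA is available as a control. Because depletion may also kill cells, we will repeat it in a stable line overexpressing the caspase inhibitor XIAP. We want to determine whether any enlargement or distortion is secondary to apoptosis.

The reference for persistence will be the same XIAP line carrying the non-targeting shRNA. Comparing depleted XIAP cells only with ordinary controls would credit the depletion with anything the inhibitor line does by itself.

The reason for this precaution comes from adult Drosophila intestinal stem cells. There, one line expressing the related inhibitor DIAP1 produces larger cells on its own, and larger cells have more convoluted outlines with or without it. It is not established that this extends to XIAP in cultured epithelia, so we will measure our line's baseline directly.

1. We will prepare parental and XIAP cells, each with targeting or non-targeting shRNA. All four groups will be seeded, treated and imaged in parallel, with independent cultures as replicates.

2. We will compare area distributions and solidity between the two non-targeting groups. An increased proportion of large cells in the XIAP line will indicate a shifted size baseline.

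3. We will define the depletion phenotype from the two parental groups.

4. We will assess persistence from the two XIAP groups. Only enlargement beyond XIAP alone will count in its favour. If both are similarly enlarged, we will report the size test as inconclusive, because the inhibitor line could have either retained the depletion's effect or replaced it with its own.

5. We will compare solidity among cells of similar area across the groups, choosing the range from the sizes of our own cells. This helps keep a change in size from being read as distortion or recovery.

6. We will present solidity for all cells alongside that subset, since restricting size can exclude part of a true effect.

Readouts that XIAP alone leaves unchanged will be interpreted as in a conventional rescue. The XIAP-only cultures will be included from the first experiment onward.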